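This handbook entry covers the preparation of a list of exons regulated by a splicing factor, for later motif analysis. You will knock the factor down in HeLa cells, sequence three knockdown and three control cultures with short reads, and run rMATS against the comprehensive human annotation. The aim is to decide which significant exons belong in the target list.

1. Rerun the same alignments using only isoforms expressed in either condition. Unexpressed isoforms can add both real and nonexistent events, and strict P cutoffs leave some false ones.
2. Match coordinates and inspect about 20 calls significant only with the full annotation, since HeLa data may or may not be badly affected. Seek split reads at both inclusion junctions and the skipping junction, pooling conditions to preserve switches.
3. If extras are rare or supported, keep the full list. Otherwise, build it with EventPointer BAM, which makes fewer false calls under surplus annotation.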